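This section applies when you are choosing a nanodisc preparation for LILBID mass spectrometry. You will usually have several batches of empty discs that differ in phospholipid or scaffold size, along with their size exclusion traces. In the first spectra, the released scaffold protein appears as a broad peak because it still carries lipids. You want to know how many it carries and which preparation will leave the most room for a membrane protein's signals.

1. Rank candidates by their chains first. Salt bridges and hydrogen bonds strengthen without water, which suggests that phosphatidylglycerol (PG) and phosphatidylserine (PS) should outlast phosphatidylcholine (PC) on the scaffold. They do not. With dioleoyl chains, expect roughly twenty lipids per monomer for all three. The scaffold mainly touches tails, a plausible but untested explanation.

2. For narrow peaks, try dimyristoyl PG, which leaves about half as many. PC stays high with dimyristoyl, dipalmitoyl or dioleoyl chains. Moving from 12 nm to 8 nm discs sheds a few more dimyristoyl lipids.

3. Confirm homogeneity by size exclusion, because poor assembly can masquerade as weak binding. Pure dioleoyl phosphatidylethanolamine is prone to this. Scaffold trimers or tetramers in spectra are another warning.

4. Measure empty discs in negative-ion mode, starting in 50 mM ammonium acetate near pH 7. Raise the laser energy until monomers with resolved adducts appear, then fix it so that batches are comparable.

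5. On a mass scale, take full widths at half maximum and calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. This describes spread. For a true mean, divide the centroid shift by the lipid mass, and expect a different number.

6. Check N against the resolved adducts. Call gaps of one or two lipids ties unless replicates separate them, since the estimate is coarse.

7. Confirm that your membrane protein is active in the chosen lipid, because headgroups can alter function and oligomeric state.

These expectations rest on limited evidence from empty discs, so verify the ranking on your instrument. It is unknown whether chain length or saturation drives the PG effect. Electrospray, positive-ion mode and specific lipid-binding sites may behave differently.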